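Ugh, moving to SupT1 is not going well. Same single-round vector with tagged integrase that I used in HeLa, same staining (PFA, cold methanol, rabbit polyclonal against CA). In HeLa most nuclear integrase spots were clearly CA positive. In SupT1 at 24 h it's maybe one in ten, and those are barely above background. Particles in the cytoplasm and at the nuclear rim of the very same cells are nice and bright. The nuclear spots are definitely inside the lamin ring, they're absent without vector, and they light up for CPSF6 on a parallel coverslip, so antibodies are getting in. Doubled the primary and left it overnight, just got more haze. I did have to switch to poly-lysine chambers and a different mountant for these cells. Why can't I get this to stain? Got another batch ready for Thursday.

My best bet is that the capsid is there but coated in CPSF6, which hides it from your antibody. Methanol alone unmasks it in HeLa, but SupT1 cells need both PF74 and methanol. Your bright cytoplasmic particles need no unmasking and argue against the chambers or mountant, and more primary won't reach a covered epitope.

On Thursday, infect as usual, then add 15 µM PF74 at 22 h and keep it present, including during attachment, until fixing at 24 h. It competes with CPSF6 for the same capsid pocket, so it must go on live cells. Keep the PFA and methanol (ice-cold, 10 minutes), and return to your original primary dilution. Run a DMSO control, with parallel CPSF6 wells for both conditions and a no-vector well. If CPSF6 leaves the integrase spots and CA appears, you have your answer.

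PF74 at this dose can open capsids, expose viral DNA and move complexes out of nuclear speckles, so take particle counts, positions and any integrity or DNA readout from the DMSO wells. It may also make spots disappear, so compare integrase spots per nucleus with DMSO. Try 30 and 60 minutes in spare wells and adopt the shortest pulse that works.

If CPSF6 leaves but CA stays dim, the next suspect is crosslinked material around the capsid. Limit fixation to 10 to 15 minutes in 4% PFA, and try 0.5% Triton for 15 minutes before the methanol. A second CA antibody is worth a spare well too. As a fallback, try retrieval in 10 mM citrate, pH 6, at 95°C for 10 minutes, using coverslips and an antibody against the tag, since heat can destroy its fluorescence.

Only if those fail would I consider real CA loss. It is less likely because CPSF6 binds assembled capsid, so its presence suggests that at least some lattice remains. Adding an 8 h sample would help show whether the signal declines with time.

For the comparison, measure background-subtracted CA intensity at each nuclear integrase spot at fixed settings, since positive/negative scoring can miss a partial rescue. If you plan to compare with HeLa, give those cells the same PF74 pulse.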